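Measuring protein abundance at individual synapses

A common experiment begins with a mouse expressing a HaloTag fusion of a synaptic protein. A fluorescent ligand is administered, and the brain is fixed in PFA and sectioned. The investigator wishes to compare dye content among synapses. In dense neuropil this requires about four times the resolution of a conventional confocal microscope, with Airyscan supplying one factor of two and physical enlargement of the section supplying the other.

The decisive detail is that twofold enlargement suffices. Protease and hot SDS, which can release protein-bound dye, may therefore be omitted. Sections are anchored for one hour with 0.033 mg/ml acryloyl-X, gelled in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide, and washed for an hour in each of three pure water baths. They roughly double without fracturing, whereas PBS yields less expansion. Because outcomes are inconsistent across laboratories, first verify size, integrity and summed background-corrected fluorescence on one section.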